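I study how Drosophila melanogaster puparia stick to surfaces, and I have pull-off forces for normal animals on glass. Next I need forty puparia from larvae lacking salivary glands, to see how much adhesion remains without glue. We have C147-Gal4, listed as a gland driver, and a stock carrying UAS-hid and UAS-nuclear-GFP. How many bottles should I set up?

The detail that matters is C147 paired with hid, because your assay needs animals that reach pupariation. That combination yields no surviving larvae, and neither do AB1, T155 or 34B with hid. Killing in some essential tissue is the likely reason, so more bottles are unlikely to supply your puparia.

Order a GawB-derived hsp70-Gal4, such as the third-chromosome insertion, and never heat-shock it. It is active in the glands throughout larval life without induction. Verify with nuclear GFP that only glands light up in each instar, then cross it to your hid stock.

Hold the offspring at 25°C, and below 30°C even while moving them onto glass, since heat can turn on Gal4 everywhere. Feed them fresh paste of roughly equal parts dry yeast and water, kept moist, because saliva probably lubricates food. Give reporter-only controls the same diet, and confirm that only they have glands.

The yield is not established, so run a pilot. Divide forty by the lower confidence limit of the fraction pupariating, and collect at least that many hatchlings.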